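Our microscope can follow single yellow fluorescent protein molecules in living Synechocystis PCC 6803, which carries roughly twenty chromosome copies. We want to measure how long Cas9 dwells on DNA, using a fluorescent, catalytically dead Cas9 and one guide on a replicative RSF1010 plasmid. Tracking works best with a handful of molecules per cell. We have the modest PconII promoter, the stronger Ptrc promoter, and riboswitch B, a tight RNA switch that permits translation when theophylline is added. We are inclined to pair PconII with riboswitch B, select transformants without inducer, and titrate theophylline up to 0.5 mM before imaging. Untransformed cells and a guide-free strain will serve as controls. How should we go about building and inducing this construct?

A handful of molecules is a very small target, so how much protein will this construct make before any theophylline is added? Even a tight riboswitch occasionally exposes its ribosome binding site. RSF1010 is present at roughly ten to thirty copies per cell, and Synechocystis takes half a day or more to divide, so a stable protein accumulates. If, for illustration, twenty plasmids each yielded just one protein every five hours, that would be four per hour, and dilution with a twelve-hour doubling time would leave about seventy per cell. The true rate could be much lower, but very little leakage is needed to meet or exceed the tracking requirement, and theophylline can only add to it.

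Would an excess do more than crowd the image? A unique target offers about twenty sites per cell. Once those fill, additional molecules can only diffuse or bind briefly elsewhere, making the guided strain resemble the guide-free control. Bleaching down to a few spots would not undo that competition.

Could residual cutting kill transformants during selection? With both nuclease domains mutated, cleavage should be negligible, and a rare break would have many intact chromosomes available as repair templates. I would not redesign for that. What about pigment fluorescence passing for YFP? The microscope already resolves single molecules in these cells, and the untransformed control will reveal false spots.

I would build PconII with riboswitch B and select without inducer, but treat zero theophylline as the likely imaging condition. I am fairly confident that overshooting is a greater risk than underexpression, although I cannot predict the actual count. First count molecules in uninduced cells against the untransformed background, and add theophylline, starting at low micromolar concentrations, only if there are too few. If uninduced cells are already crowded, weaken the promoter or ribosome binding site before measuring dwell times. Ptrc would push expression in the wrong direction.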